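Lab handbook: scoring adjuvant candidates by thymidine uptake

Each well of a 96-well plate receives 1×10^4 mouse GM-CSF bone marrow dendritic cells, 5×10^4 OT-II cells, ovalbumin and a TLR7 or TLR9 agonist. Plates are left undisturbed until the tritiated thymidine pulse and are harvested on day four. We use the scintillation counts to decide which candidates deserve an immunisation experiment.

The agonist stays with these dendritic cells throughout, inducing nitric oxide and prostaglandin E2 (PGE2), which both suppress proliferation.

1. Set up solvent, 40 μM L-NMMA, 10 μM indomethacin and combined arms, because blocking nitric oxide synthase rescues little without cyclooxygenase inhibition.
2. Divide counts by each arm's antigen-only counts, because inhibitors lift that baseline.
3. Report uninhibited suppression, nitrite and PGE2 beside rescued counts, because the less suppressive candidate may expand T cells better in animals.
4. Verify rankings in mice around day eleven, because rescued rankings can mislead and evidence for suppression as a predictor is thin.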